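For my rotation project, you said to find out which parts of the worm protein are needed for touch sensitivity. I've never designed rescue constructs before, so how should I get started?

Start by getting the full-length protein to rescue the mutant, because every deletion will be judged against that. This week, check the isoforms and alleles on WormBase, choose a null if possible, and practice the touch assay on wild-type and mutant worms. For gentle touch, stroke young adults with an eyebrow hair, alternating between just behind the pharynx and just before the anus, and count responses out of ten. Score about 30 animals per genotype, blind, on three days.

For the first construct, use the cDNA of the main isoform with a fluorescent tag and the unc-54 3' UTR, in a vector with synthetic introns to help expression. The mec-17 or mec-18 promoter will drive it in the touch neurons. Place the tag on a flexible linker, away from any signal peptide or terminal binding motif. If this fails to rescue, try it untagged, then try the genomic gene with 2 to 3 kb of upstream sequence.

Meanwhile, compare the AlphaFold model, InterPro domains and an alignment of homologs, and plan four to six deletions that each remove one whole domain or conserved region. Cut in linkers, keep the reading frame, and preserve signal peptides and membrane topology. A leftover piece of a domain can disable the rest of the protein even at normal expression, so a longer deletion sometimes rescues where several shorter ones fail. Before calling a region required, test the protein with all of it removed, trying two or three endpoints if the boundary is uncertain. Known missense alleles are useful clues to what matters. Build everything from the same parent by Gibson assembly and sequence each whole plasmid.

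Inject at about 5 to 10 ng/µl with a visible marker, adding carrier DNA to 100 ng/µl, and score three independent lines per construct. Siblings that have lost the array make excellent negative controls. Always check fluorescence, since a deletion that is absent or stuck in the cell body tells you something different from one that localizes normally but cannot rescue. Score mislocalized constructs too, as they may still rescue partly. Arrays overexpress, so we should confirm the key results by CRISPR or single-copy insertion.

Begin learning to inject now, as it usually takes a few weeks, and bring me your domain sketch before ordering primers.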